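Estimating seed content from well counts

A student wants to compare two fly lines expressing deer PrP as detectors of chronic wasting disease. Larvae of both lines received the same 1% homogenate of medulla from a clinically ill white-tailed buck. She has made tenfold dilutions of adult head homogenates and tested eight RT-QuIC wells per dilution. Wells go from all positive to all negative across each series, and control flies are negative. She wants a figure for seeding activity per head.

Most people would first convert the fraction of positive wells into an endpoint titre, and that is right here. It would fail for blood-fed flies, whose accelerated climbing decline and death come without measurable seeding. Medulla is brain tissue, however, and brain-fed flies accumulate seeds that RT-QuIC detects.

The calculation follows from how wells are filled.

1. Let each head contain c detectable seeding units, and let a well receive h head equivalents. The mean number of units per well is ch.
2. If units are dispersed independently, their count follows a Poisson distribution, so the chance of receiving none is exp(−ch).
3. The expected positive fraction is therefore p = 1 − exp(−ch), which gives c = −ln(1 − p)/h.
4. Half the wells react when ch = ln 2, so one half-maximal seeding dose corresponds to about 0.69 units.

Fit c across all dilutions by binomial maximum likelihood, then compare log c between lines using independently reared head pools as replicates. The resulting ranking applies to brain samples and should not be assumed to hold for blood.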